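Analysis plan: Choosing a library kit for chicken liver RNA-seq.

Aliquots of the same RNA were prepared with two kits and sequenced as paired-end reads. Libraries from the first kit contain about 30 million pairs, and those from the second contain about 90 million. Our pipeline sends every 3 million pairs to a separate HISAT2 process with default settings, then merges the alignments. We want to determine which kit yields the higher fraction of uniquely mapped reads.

The pipeline itself can raise the unique fraction, so we will quantify its contribution before ranking the kits. HISAT2 carries splice sites forward from earlier reads, and their dominant effect appears to be opening up other placements rather than deciding between tied ones. A process given a small batch finds fewer alternatives and declares some multimapped reads unique. Comparing alignment rates would miss this because those reads align either way.

1. We will record independent processes per library, regardless of how they share nodes. At present there are about 10 for the first kit and 30 for the second.
2. For the final ranking, we will subsample to equal depth and use the same small number of multithreaded processes throughout. This is the main safeguard.
3. One representative library per kit will be aligned unsplit, in 10 chunks and in 30. We will not extrapolate linearly, because the shifts tend to grow more slowly than the chunk count.
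4. Changes in unique reads and secondary alignments will be expressed as 100 × (merged − unsplit) / unsplit. A gain in unique reads balanced by a loss of multimappers will be treated as reclassification and will not count as better quality.
5. Unique reads will be joined between runs on name and mate, and those with a different chromosome or position will be tallied. Mismatch rates will also be compared.
6. We will investigate results that oppose or far exceed our working expectations. These are a percent or two more unique reads, roughly a tenth fewer secondary alignments, under 1% of unique reads relocated and an almost flat alignment rate.

Those expectations rest on sparse human evidence and an unconfirmed mechanism. Our species, depth, read length and annotation may give different values, so our own measurements will take precedence. Because true read origins are unknown, this check will establish sensitivity to chunking but cannot show which placements are correct.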